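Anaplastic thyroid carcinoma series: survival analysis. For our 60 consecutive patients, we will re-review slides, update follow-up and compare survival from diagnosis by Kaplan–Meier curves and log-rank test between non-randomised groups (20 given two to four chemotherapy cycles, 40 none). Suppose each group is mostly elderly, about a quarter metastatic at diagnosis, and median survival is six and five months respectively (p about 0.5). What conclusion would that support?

Let's follow a patient from diagnosis to the curve. Consecutive entry limits selection, slide review removes mimics such as lymphoma, and updated follow-up captures deaths we might otherwise lose.

Next we sort that patient into a group. To receive two cycles, they must survive several weeks, so early deaths collect in the untreated group, and we should check where anyone given only one cycle went. Fitter patients are also likelier to be treated, even with similar ages and metastatic rates. These effects could easily supply the whole one-month gap. However, both usually flatter chemotherapy, so they are unlikely to be hiding a large benefit. That would require substantially worse disease among treated patients, which nothing here suggests.

Finally we compress the curves into a p value, and what gets left behind is the precision. If nearly everyone has died and the curves are roughly exponential, we get a hazard ratio near 0.83, with a rough 95% interval of 0.5 to 1.4. That leaves room for worthwhile benefit and for some harm.

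So we can conclude that survival was poor in both groups, at about five to six months, and that this series shows no detectable survival advantage with chemotherapy. We cannot call the groups equivalent or chemotherapy ineffective, and we should not credit treatment with the extra month. We would report the hazard ratio and its interval, ideally with a landmark or time-dependent analysis to account for the wait for treatment.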